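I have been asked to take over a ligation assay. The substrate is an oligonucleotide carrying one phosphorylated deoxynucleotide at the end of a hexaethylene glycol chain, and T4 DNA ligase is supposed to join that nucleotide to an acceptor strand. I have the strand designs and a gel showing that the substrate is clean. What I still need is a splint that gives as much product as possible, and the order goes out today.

The splint bases facing the chain need the most thought. My instinct is to mimic a helix with adenines, but can the chain reach across them? It typically spans 0.79 × 24.5 Å, or about 19 Å. Two stacked bases fit, whereas six need about 29 Å. Surplus thymidines can probably loop out, while adenines tend to stay stacked, so six adenines could cost me nearly all my product. I will order two unpaired thymidines. Since this picture is inferred without structures, I will also run one and three alongside on a gel.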